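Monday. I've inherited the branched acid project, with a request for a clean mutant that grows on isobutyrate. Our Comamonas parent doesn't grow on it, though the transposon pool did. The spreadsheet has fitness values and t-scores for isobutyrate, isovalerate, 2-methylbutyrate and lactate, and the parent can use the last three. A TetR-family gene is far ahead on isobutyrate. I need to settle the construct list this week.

A quick answer of "delete the TetR gene" would mistake enrichment for good growth. The score is just log2 of final over initial abundance, relative to a typical mutant, and those went nowhere. My winner might barely divide. If another repressor holds back later steps, its mutants would look unimpressive too, since they still have the TetR protein.

So I'll pull every regulator above 1 with t above 4 on isobutyrate. I want one that climbs on the other branched acids but not lactate. Then I'll check its homologs and neighbors for catabolic genes that fall when it rises, ideally covering steps the TetR targets don't. I'll read enzyme scores from the acids the parent uses, where a takeover is less likely to flatten them.

That makes three in-frame strains, started together: TetR, partner, double. Even a completely inactive partner single wouldn't tell me to cancel the double.

I'm assuming the enzymes are all there, and the case for pairing is slim. Replicated curves against wild type on all three acids will settle it. If a single matches on lag, rate and density, I'll hand that over.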